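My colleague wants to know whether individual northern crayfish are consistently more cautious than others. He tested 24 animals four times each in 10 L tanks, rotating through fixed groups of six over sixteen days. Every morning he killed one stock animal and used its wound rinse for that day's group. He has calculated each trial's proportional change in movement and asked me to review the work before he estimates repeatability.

Each day's group smelled a different donor. Any difference in cue is therefore tangled with day and group, and could make an animal seem inconsistent or a group seem timid. He should include day alongside individual in his model, although that cannot separate donor effects from other daily changes.

For a cleaner estimate, he needs three donors instead of sixteen, because promptly frozen rinse still works after roughly a month. He should collect 100 mL from each in one sitting, using both sexes, then filter, mix and immediately store twenty 15 mL tubes at −20°C. One tube, thawed and brought to 150 mL, covers a day's six 20 mL doses. This gives 0.002 donors per liter of tank water, about ten times a level that still works. Anything unused after 3.5 hours should be discarded.

Freezing has not succeeded everywhere, and partial loss of potency remains possible. He should use spare tubes to test previously unexposed animals against water controls early, midway and late, which also helps distinguish fading cue from habituation.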